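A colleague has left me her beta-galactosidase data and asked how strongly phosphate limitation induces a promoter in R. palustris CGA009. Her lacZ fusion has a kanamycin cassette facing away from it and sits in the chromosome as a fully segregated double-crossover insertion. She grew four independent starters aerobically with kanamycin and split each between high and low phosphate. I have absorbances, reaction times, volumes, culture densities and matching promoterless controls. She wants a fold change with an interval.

The fusion is in the chromosome and fully segregated, which settles my one concern about lacZ with kanamycin in this strain. On a replicating vector such as pBBR1, that pairing can leave most cells without plasmid even as the culture grows. There I would default to gentamicin and measure copy number. Here every daughter inherits the reporter with its chromosome, however slowly kanamycin kills, so I can analyse the data as they stand.

I will calculate Miller units as 1000 × (A420 − 1.75 × A550) / (t × v × OD600), with t in minutes and v in millilitres of culture assayed. After confirming that the readings lie in the linear range, I will subtract the promoterless activity for the matching medium.

For each starter, I will divide low-phosphate activity by high-phosphate activity and take the logarithm. The mean of those four values, plus or minus 3.18 standard errors, gives a 95% interval. I will back-transform the mean and limits and send them with the individual ratios.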